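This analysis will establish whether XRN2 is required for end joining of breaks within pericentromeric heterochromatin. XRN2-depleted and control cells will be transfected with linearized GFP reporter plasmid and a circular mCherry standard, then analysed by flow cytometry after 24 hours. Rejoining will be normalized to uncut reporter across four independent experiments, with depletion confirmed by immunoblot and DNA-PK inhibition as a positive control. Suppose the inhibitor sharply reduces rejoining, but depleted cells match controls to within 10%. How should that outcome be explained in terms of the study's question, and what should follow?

The break in this assay sits on a transfected plasmid, outside any chromosome. Although plasmids can acquire nucleosomes, this one will not reproduce the satellite repeats, H3K9 trimethylation and HP1-rich compaction of pericentromeric heterochromatin. That difference is decisive, because XRN2 could be needed to clear satellite transcripts or RNA–DNA hybrids at those sites while being dispensable for joining plasmid ends.

The outcome will therefore be reported as showing that XRN2 depletion, at the level achieved, has little effect on episomal end joining. The inhibitor response confirms that the assay detects loss of DNA-PK-dependent repair, but neither that control nor replication makes it informative about heterochromatin. The study's question remains open.

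To answer it, we will direct Cas9 to pericentromeric satellites in depleted and control cells, with euchromatic cuts for comparison. We will check that initial damage is similar, then follow resolution of γH2AX and 53BP1 foci in G1 cells to limit the contribution of homologous recombination, retaining the DNA-PK inhibitor control. A pericentromeric repair delay rescued by depletion-resistant XRN2 would support a requirement there.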